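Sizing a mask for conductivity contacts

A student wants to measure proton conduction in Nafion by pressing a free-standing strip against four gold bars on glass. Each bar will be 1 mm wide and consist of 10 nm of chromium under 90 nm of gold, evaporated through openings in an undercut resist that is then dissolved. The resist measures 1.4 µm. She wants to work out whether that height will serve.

Prescribing 15–20 µm resist because the project involves Nafion would size the mask for liquid that is never present. For a cast dispersion, conservation of solids gives wet height = dry height / solids volume fraction. Thus 100 nm at 0.003 implies about 33 µm, and deep wells help separate pads as that liquid dries. Evaporated metal condenses directly as a solid, so the relevant height here is simply 10 + 90 = 100 nm. Her resist stands fourteen times taller, and she should proceed with standard liftoff.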